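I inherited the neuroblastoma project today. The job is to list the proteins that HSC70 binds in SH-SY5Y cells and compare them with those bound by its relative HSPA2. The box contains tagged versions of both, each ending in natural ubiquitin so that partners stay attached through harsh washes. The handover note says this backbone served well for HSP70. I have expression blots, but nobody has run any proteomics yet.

It is tempting to start growing cells, but a good record with HSP70 tells me little. With wild-type ubiquitin, I should expect next to nothing from HSC70, and I might wrongly conclude that HSPA2 has the broader clientele. HSC70 helps route proteins for destruction, so chains growing from the fusion's lysine 48 probably get everything it traps degraded.

My first task is therefore to make both baits K48R. I do not know whether HSPA2 needs it, but the ubiquitins must match.

I will also make a ubiquitin-only control and versions missing the final two glycines (ΔGG). Once blots show ladders for the active baits and none for ΔGG, I will purify about twelve samples of each under denaturing conditions. HOP, HIP and HSP90 should be enriched with HSC70 before I trust anything new.

The precedent comes from just one cell line, and degradation itself was never measured. Blotting both ubiquitin variants with and without a short proteasome block might tell me more, though that check is unvalidated. I will order the mutagenesis primers today.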